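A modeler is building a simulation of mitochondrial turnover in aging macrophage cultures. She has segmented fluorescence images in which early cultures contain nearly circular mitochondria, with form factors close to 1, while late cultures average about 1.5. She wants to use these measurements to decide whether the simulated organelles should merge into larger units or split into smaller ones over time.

Segmentation merges touching objects. A circle of radius r with a bud of radius kr therefore has perimeter P = 2πr(1 + k) and area A = πr²(1 + k²). Its form factor is

P²/(4πA) = (1 + k)²/(1 + k²).

Setting k = 0.25 gives about 1.5, matching a rod with 3:1 proportions. Splitting and merging thus both fit her data, and choosing requires independent size measurements. She should compare maximum profile diameters by electron microscopy at both culture ages. Smaller profiles favor splitting, while longer profiles with continuous tubules favor merging. Rate constants require live imaging.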